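## A parental filter can discard the causal gene

When affected siblings are sequenced with their unaffected parents, the usual search for compound heterozygotes requires one variant called in the father and another in the mother. This filter silently discards the causal gene when a parent carries a variant that the pipeline fails to list. Both variants are correctly called in the children, yet the family stays unsolved.

This is known to happen with an ATG12 splice-region variant in exome data. The warning signs are a recessive search with no suitable candidate, and a variant shared by the siblings but called in neither parent.

An adjacent run of a single base is a possible explanation for the missed call. Low coverage in the parent's sample is another.

## Select on the siblings first

Leaving the parents out of the first selection recovers the gene, whatever caused the miss.

1. List every gene in which the affected siblings share at least two rare heterozygous variants, using an allele frequency below 0.01. Include splice-region variants and genes with no known disease association.
2. Assign parental origin afterward, keeping pairs in which a variant is called in neither parent.

Before rejecting such a pair, a workable follow-up is to view both parents' aligned reads at the site, which can reveal an allele absent from the variant list. Confirm segregation by Sanger sequencing, and test suspected splice effects in RNA.

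## Other families and pipelines

How often other genes and pipelines are affected is uncertain, so check yours before trusting a strict parental filter. In a family you have already sequenced, list well-supported rare variants shared by the siblings but called in neither parent, and view the parental reads at those sites. If a parent clearly carries any of them, stop using parental calls as a hard filter.

Whatever that check shows, run the sibling-first search before declaring any family with affected siblings unsolved.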